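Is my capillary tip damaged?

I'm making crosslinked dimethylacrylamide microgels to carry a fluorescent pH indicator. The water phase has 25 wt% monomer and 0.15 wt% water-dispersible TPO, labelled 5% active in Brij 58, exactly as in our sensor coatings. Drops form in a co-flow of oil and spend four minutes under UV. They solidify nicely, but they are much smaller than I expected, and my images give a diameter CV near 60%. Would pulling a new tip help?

That "5% active" label means you are also adding about 0.14 wt% surfactant. Coatings tolerate it, but at a nozzle it lowers interfacial tension and promotes jetting, which fits your small, scattered sizes.

Before replacing anything, find the least powder that consistently gels a film, going down tenfold each time, or simply try 0.001 wt%. Stay at 25 wt% monomer and make the illuminated tubing five times longer, giving 20 minutes. Those values are borrowed from a different monomer, so remeasure about 100 particles at unchanged flows and confirm cure by FTIR.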